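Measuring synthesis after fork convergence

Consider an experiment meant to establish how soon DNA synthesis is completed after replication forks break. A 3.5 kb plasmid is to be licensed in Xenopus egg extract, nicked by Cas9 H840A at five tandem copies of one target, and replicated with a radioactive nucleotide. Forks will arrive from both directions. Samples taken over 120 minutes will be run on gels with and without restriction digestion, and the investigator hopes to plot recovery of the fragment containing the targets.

A substrate that breaks well does not necessarily report repair. In Xenopus egg extract, five tandem H840A targets collapse converging forks efficiently, but completion of synthesis is undetectable. A single target yields less collapse and detectable, highly variable synthesis. Nick number alone is not the explanation, since five enzyme-free nicks permit completion. Obstruction by lingering Cas9 is one possibility, and products escaping the scored band are another.

Before collecting a time course, compare the array with a one-target plasmid in several independent experiments. Pair each with a nuclease-dead reaction, and add Cas9 for the final 10 minutes of the 30-minute licensing period.

Determine the collapsed fraction from early undigested DNA. With L for linear and C for circular monomer signal, f = 2L/(L + C). Where the loading control obscures the linear band, substitute f = 2(1 − R), in which R is the circular monomers' share of lane signal just after replication divided by their maximum share without collapse. Apply one formula to both plasmids, remembering that an overestimate of f looks like repair.

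Next, purify and digest the 120-minute samples. Divide the target fragment's signal by that of a fragment Cas9 cannot nick, and divide again by the same ratio from the dead control. Unrepaired collapse gives 1 − f/2, adjusted for replication efficiency. Completion is the surplus over this baseline. Examine entire lanes and characterize smears or displaced bands before declaring it absent.

When neither plasmid shows a surplus, test the extract with protected nicks. Alternate six tet operators with five same-strand Nb.BsmI sites, nick, and gel-purify. Prebind about 36 μM Tet repressor for an hour and include 5 μM in the nucleoplasmic extract mix to inhibit resealing, leaving repressor out of the no-collapse control. This gives almost complete collapse and control-level synthesis, often with loss of repeats.

An array that clearly exceeds baseline and repairs as well per collapse can stay. If it repairs less, collect the time course with protected nicks, or with one target when Cas9 is essential.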